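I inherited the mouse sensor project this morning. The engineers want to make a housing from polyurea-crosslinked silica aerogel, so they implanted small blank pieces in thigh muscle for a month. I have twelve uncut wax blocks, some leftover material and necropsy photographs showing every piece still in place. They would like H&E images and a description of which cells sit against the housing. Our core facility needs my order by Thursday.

What has to be on the finished slide? I need both sides of the boundary, so the aerogel must stay put. If I just order H&E, the core will use Superfrost. This material gets through wax processing and cuts at 5 µm, so everything would look fine until staining began, when it would probably float away. Silane and poly-L-lysine have the same weakness. I would get muscle around a hole, possibly stripped of the very cells I am meant to describe.

So the important line on my order is "egg albumin-coated glass slides, please." That coating can hold the slice right through to the coverslip.

The evidence for it is slim, so I'll ask for spare sections and run one first, with a section of the leftover material. I'll look before dewaxing and again once they are coverslipped. Anything that vanishes between those looks is an adhesion failure. The leftover piece will also show me how the aerogel stains by itself, so I don't mistake its color for a tissue response.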